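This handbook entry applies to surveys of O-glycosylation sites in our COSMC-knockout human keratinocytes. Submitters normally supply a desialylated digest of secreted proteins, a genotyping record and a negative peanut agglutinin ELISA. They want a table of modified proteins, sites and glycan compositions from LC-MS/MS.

1. Enrich with Jacalin. It binds both Tn and core 1, whereas VVA favors Tn.
2. **Always search both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable serine and threonine modifications.** Removing the chaperone COSMC spares the synthase gene, so minor core 1 may persist unseen by the ELISA. Searching Tn alone drops those peptides. Allow mixed glycans and full occupancy.
3. Omit sialylated forms for desialylated digests. For untreated samples showing m/z 274.092 or 292.103, add 291.0954 Da per NeuAc.
4. Guard against false core 1 matches by checking for m/z 366.140 and a 162.0528 Da shift from the all-Tn precursor.
5. Localize by electron transfer, since galactosylated core 3 matches core 1 plus Tn in mass. Flag unresolved positions.
6. Review leftover hexose increments for missed forms. Report abundances as approximate because ionization efficiencies differ.
7. Judge each preparation from its own spectra, since residual core 1 is not found consistently across labs.
8. Direct projects that cannot tolerate core 1 to a C1GALT1 knockout, which removes the enzyme itself, and verify the resulting material.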